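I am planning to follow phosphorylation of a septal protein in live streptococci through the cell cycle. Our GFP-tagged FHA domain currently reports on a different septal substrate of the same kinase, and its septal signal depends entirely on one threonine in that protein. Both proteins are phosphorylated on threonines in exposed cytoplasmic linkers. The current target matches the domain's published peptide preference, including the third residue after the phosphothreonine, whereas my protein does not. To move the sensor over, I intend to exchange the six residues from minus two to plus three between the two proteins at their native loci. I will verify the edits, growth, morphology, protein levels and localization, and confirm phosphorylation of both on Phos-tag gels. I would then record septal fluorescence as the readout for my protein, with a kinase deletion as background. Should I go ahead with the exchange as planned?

FHA domains do read the residues around a phosphothreonine, especially the third one after it, and exposed linkers are sensible places to transplant a motif. The edits could disturb division, protein abundance or localization, but you are checking each of those. They could also stop the kinase from recognising either protein, which your Phos-tag gels should reveal.

The exchange has to accomplish two further things, making your protein bind the sensor and making the old target let go. Your evidence shows that the old threonine is necessary for recruitment. It does not show that the neighbouring residues explain why that protein is chosen. A match to a peptide preference is suggestive, but FHA domains can also contact surfaces beyond the short motif, and a high local concentration at the septum can sustain binding to an imperfect sequence. The old target could keep the sensor while your protein fails to acquire it.

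What would you see in that case? Both proteins would still be septal and phosphorylated, so every planned check would pass. Fluorescence would appear at the septum, vary through the cell cycle and vanish in the kinase deletion, since that removes phosphorylation from both. You could record a convincing time course of the wrong protein, or a mixture of the two, with nothing to warn you. The transfer may well work, but I would not put enough confidence in six residues to assign the signal on that basis.

I would therefore change the reciprocal design. Graft the motif into your protein, but replace the old target's threonine with alanine, removing the site you know the existing signal requires, and put that strain through your planned checks. Then use a matching strain with your grafted threonine also changed to alanine as the background. Record the time course only if septal fluorescence appears with your threonine and disappears without it while the protein remains in place. If it never appears, the motif was insufficient and this sensor has not moved.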